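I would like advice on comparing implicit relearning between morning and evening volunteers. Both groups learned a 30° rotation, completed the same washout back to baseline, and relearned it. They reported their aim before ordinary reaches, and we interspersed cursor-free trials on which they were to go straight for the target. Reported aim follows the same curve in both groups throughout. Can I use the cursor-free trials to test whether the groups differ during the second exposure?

Yes, you can compare those trials as planned. They become misleading when one condition involves more aiming than another, since any strategy that people fail to drop then contributes unequally. That is a particular danger when first learning is compared with relearning, where people recall their aim quickly.

Your contrast is between groups whose aiming curves match. The bias is roughly the retained fraction of strategy multiplied by the aiming difference, so here it is about zero. Both groups also received the same washout, so its dampening of later adaptation calls for no additional control.

Subtract each person's baseline bias from their cursor-free hand angles. Average within windows chosen before inspecting the group difference, such as cycles 3–7 and the final ten. Compare morning with evening using two-sided tests, and report the differences with confidence intervals. For the full time course, use a cluster permutation test that shuffles group labels between participants.

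You can read the result as the group difference in implicit adaptation during relearning.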